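Dear colleague,

An electrophysiologist handed a channel mutant whose slow gate "stays open" would reasonably attribute every closure to its other, faster gate. In one such chloride channel, though, the slow gate keeps shutting, and its short closures contaminate the measurements of the fast one.

Cell biologists meet something similar when they knock down SIRT1. Most of the protein disappears, but plenty still arrives at a DNA break, possibly because a single site needs few molecules. Normal repair then says little about whether it is required. In each case, a reduction gets mistaken for a removal. Now to your project.

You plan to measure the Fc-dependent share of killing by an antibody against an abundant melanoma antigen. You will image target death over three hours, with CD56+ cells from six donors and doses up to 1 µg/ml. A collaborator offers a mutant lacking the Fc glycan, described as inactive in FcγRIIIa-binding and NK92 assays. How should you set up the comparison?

That mutant retains its Fc, as the channel retains its gate, and may retain some function with it. Your primary cells resemble the DNA break in that very little may satisfy them. If you made the mutant your zero, you could underestimate the Fc's share and attribute the rest to a direct effect on the tumour. Nor could you filter out the unwanted events by duration, as the electrophysiologist largely can, so you need separate controls.

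I can only suspect this of your mutant. But deglycosylated trastuzumab passes the same tests of silence and still makes primary cells kill, with roughly 200-fold less potency and about 40% of its parent's lysis at your top dose.

Handle yours as a weakened antibody. Titrate it beside the parent in every donor, in tenfold steps from 0.0001 to 1,000 ng/ml, and subtract only killing by effectors without antibody. Include F(ab')2 fragments to see what happens with the Fc truly gone, and describe the mutant as silent only at concentrations where it matches your antibody-free wells.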